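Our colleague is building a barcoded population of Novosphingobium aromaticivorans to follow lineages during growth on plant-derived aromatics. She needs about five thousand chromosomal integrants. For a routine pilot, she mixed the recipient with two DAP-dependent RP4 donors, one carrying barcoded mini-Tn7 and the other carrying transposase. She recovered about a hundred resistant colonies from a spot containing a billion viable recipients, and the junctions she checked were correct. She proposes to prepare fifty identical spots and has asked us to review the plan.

Her arithmetic is right, but she should change the mating before scaling it. Her frequency is about 10⁻⁷, and triparental yields in this species vary widely, so fifty spots might still fall short.

The most useful change is to add a fourth strain carrying an RP4 helper plasmid such as pEVS104. It is easy to dismiss because both donors already encode transfer functions, yet it improves recovery. The mechanism is unknown and the evidence is limited, so she should repeat the pilot with and without it.

1. She should use a DAP-auxotrophic helper, wash all cultures, and adjust them to OD600 3.
2. Each mating should contain 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
3. She should pellet at 4,000 × g, spot on antibiotic-free agar with DAP, and mate for four hours at 30°C.
4. After resuspending in 1 mL, she should plate dilutions and the concentrated remainder on selective medium without DAP. Viable recipients are counted without antibiotic or DAP.
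5. Frequency equals resistant CFU divided by total recipient CFU. Expected colonies equal frequency times recipients plated, so the lowest frequency among several helper matings gives a cautious basis for choosing the number of spots.
6. She should verify junctions by PCR, sequence the barcodes to assess diversity, and compare integrant growth with the parent on her aromatic substrates.

If the yield remains inadequate, she could introduce a pBBR1 plasmid constitutively expressing tnsABCD, grow that recipient under selection, and then mate in the transposon. This helps substantially in Rhodobacter sphaeroides, where even obtaining one triparental integrant can be difficult, but it is unproven in her organism. It also requires curing by unselected growth and screening for marker loss, which is laborious for a library. The helper should therefore come first.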